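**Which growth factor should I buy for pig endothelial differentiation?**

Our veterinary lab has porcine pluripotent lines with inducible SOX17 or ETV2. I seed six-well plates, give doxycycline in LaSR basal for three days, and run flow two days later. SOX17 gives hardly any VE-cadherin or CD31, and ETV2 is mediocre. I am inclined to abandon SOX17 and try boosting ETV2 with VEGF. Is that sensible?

**Best answer**

Test passaging and base medium before buying or abandoning anything. Either can make a capable factor look poor. With human cells, a sparse split can take SOX17 from barely detectable VE-cadherin to around four cells in ten, with no growth factor added. ETV2 can go from a minority to nearly complete conversion just by inducing in plain DMEM/F12.

Set up both constructs in that medium, mTeSR and LaSR basal, changing no supplements. For each combination, keep some wells untouched and split others with Accutase on day 2. Reseed at about 18,000 cells/cm² on laminin-511 fragment, add 5 µM Y-27632, and keep the doxycycline going. Include wells without doxycycline, and compare cell numbers as well as percentages.

If replated SOX17 cells gain VE-cadherin but lack CD31, then try 25 ng/mL FGF2 from day 2. Its main contribution is CD31, for which VEGF does little. Don't count on it to rescue unsplit wells.

The splitting advice derives largely from one human line, so let your untouched wells tell you whether it helps in pig.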